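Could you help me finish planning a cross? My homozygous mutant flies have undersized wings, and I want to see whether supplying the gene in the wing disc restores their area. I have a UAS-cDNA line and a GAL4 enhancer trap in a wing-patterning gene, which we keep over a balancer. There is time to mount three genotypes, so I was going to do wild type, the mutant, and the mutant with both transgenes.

Those groups could make a working rescue look like a failure. Your insertion may disrupt its host gene and shrink mutant wings further, hiding whatever area the cDNA restores. Replace the plain mutants with mutants carrying one copy of the same GAL4 chromosome and no UAS (D). Keep the wild types (W) and the mutants with both transgenes (R). Report the gain in mean area, R − D, with its confidence interval, and the fraction rescued, (R − D)/(W − D). A partial gain may partly reflect undoing the driver's own damage.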